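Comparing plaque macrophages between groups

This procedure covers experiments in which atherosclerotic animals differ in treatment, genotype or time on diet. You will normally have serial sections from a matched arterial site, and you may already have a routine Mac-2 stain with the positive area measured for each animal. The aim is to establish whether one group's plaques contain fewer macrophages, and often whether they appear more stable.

A quick comparison of Mac-2 areas can make an effective treatment look useless or even harmful. Mac-2 (galectin-3) is absent from some plaque macrophages, and in advanced, untreated lesions it may miss most of them. Statins and cholesterol withdrawal raise the share detected. Neither blinding nor tight confidence intervals correct this.

1. Stain for CD68, or RAM11 in rabbits, and make this your measure of total content. This step matters most, because it includes the macrophages that lack galectin-3.
2. Add galectin-3 and a nuclear counterstain, or use adjacent sections. Score the entire plaque in three to five sections per animal, so that field selection does not drive the result.
3. For each animal, calculate f = double-positive cells / all CD68-positive cells. Present it as its own outcome, because phenotype and abundance can change independently.
4. Compare f between groups and check that the treated-to-control CD68 ratio is near the Mac-2 ratio × f(control)/f(treated). If f doubled, for example, equal Mac-2 staining would imply half as many macrophages. This is only a consistency check, as areas are not counts. Never substitute published fractions.
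5. Look for overlap of CD68 with smooth muscle actin, because smooth muscle cells can acquire CD68. They can also lose actin, so proving origin takes lineage tracing.
6. Quantify collagen, smooth muscle and necrotic core before commenting on stability, which macrophages alone cannot establish.

If no tissue remains, report "Mac-2-positive area" and state that the macrophage total is unknown. Accept Mac-2 as a proxy only after showing that f is high and similar across your groups, which is likelier in early lesions. Evidence on the size of the bias is limited, and it may vary with antibody, threshold and artery, so measure f under your own conditions. Do not assume that it applies to other tissues.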